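Can treating every sample identically make a comparison unfair? It can when mouse pituitary cells are grown into small tissue-like clusters. The medium perfected for adult cells holds back newborn ones, possibly by supplying factors that they already produce. Their much greater capacity appears when the recipe is pared down.

It can in chemistry, too. Light-activated catalysts may be compared in a mixture rich in the solvent DMSO, so that greasy iridium compounds dissolve. One competitor, deazaflavin, reacts with that solvent and decays faster, although it performs well in watery buffer. In each case, the common condition is much closer to one candidate's ideal than to the other's.

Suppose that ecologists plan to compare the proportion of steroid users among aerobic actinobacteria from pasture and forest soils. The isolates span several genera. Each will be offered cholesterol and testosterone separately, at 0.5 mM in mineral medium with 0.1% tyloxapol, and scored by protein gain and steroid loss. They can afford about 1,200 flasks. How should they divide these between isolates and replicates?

Before any arithmetic, notice that a diverse collection will meet just one formulation. Tyloxapol, which disperses the steroid, occupies the place of the adult medium or the DMSO. Isolates that need something else will be missed, lowering both proportions. If they are commoner in one soil, the survey could manufacture an ecological difference that no amount of replication would remove.

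The budget must therefore cover delivery first. The right carrier depends on the individual strain and steroid, and unlike the solvent effect, this has no established explanation. It can't be assigned from solubility or from an isolate's growth on the other steroid, and one carrier won't substitute for another.

Choose few enough isolates that every negative can be retested both with no carrier and with 0.5–1.5% methyl-β-cyclodextrin. Allow flasks for tolerance checks, for steroid-free and uninoculated controls in each condition, and for repeating positives. Then count an isolate as a user if any of the three conditions reproducibly gives net growth with steroid removal.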